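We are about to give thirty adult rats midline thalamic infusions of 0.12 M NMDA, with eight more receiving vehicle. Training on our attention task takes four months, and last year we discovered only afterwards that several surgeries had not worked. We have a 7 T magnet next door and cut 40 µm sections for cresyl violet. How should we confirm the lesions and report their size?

Image each rat one hour after infusion, when the bright region is already distinct and at its biggest. Use T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. Confirm needle placement, then multiply summed bright area by slice spacing.

Vehicle leaves only a trace, and NMDA rats with little signal have probably failed. The evidence is limited and laboratories disagree, so establish a cutoff against pilot histology, including vehicle animals, before excluding any rat from training. Never report bright volume as lesion size. It runs about fivefold high, and the factor varies widely between animals.

For size, switch to NeuN. Stained glia blur cresyl violet borders, so expect low-power tracing to lose half the lesion, or more after months.

1. Block floating sections and incubate them in mouse anti-NeuN at 1:2000 for 18 hours at room temperature.
2. Apply biotinylated secondary at 1:500 for one hour, then avidin-biotin peroxidase and diaminobenzidine.
3. Starting randomly, outline the neuron-free zone, including gliosis, on every fourth section.
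4. Multiply summed area by 0.16 mm, sampling more densely if the Gundersen-Jensen coefficient of error exceeds 7%.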